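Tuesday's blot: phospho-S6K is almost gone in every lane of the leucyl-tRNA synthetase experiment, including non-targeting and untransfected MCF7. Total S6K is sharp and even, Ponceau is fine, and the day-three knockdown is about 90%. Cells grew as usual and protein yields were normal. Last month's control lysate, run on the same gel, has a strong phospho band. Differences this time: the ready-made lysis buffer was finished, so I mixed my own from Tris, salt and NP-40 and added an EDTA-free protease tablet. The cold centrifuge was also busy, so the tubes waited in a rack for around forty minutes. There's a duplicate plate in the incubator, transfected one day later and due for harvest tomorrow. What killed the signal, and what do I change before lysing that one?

Phosphatases almost certainly stripped the signal after lysis. Your homemade buffer had no phosphatase inhibitors, the protease tablet doesn't supply any, and forty minutes in a rack is ample time to lose phospho-Thr389. The old lysate clears the antibody and transfer, intact total S6K argues against proteolysis, and loss in untransfected cells means the knockdown isn't the explanation.

For tomorrow, use 50 mM Tris pH 7.5, 150 mM NaCl and 1% NP-40 with the protease tablet, plus 50 mM sodium fluoride, 10 mM beta-glycerophosphate, 10 mM sodium pyrophosphate, 1 mM activated orthovanadate and 1 mM EDTA. A commercial phosphatase cocktail such as PhosSTOP also works. Vanadate alone won't do, because it mainly inhibits tyrosine phosphatases.

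Book and chill the centrifuge first. Put the plate on ice, rinse once quickly with cold PBS, and scrape into cold buffer. Leave it on ice for ten minutes, spin at about 14,000 g for ten minutes at 4°C, set aside a little for the protein assay, and immediately heat the rest in sample buffer at 95°C for five minutes.

If you can't get inhibitors or the centrifuge, lyse directly in hot SDS sample buffer, boil, and shear the DNA. This stops phosphatases almost instantly. Leave out the dye and reducing agent until you've taken an aliquot for BCA.

The less likely cause is that mTORC1 was already off because of spent medium or a long wait in PBS. Keep your usual feeding schedule and take the plate out only when everything is ready. If you have spare control wells, lyse one directly in SDS and another the same way after 30 to 60 minutes in fresh complete medium. A band only after refeeding points to culture conditions.

Run last month's lysate again, and interpret any knockdown effect only once the controls have their band back. Tuesday's samples are still good for total proteins and confirming knockdown.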